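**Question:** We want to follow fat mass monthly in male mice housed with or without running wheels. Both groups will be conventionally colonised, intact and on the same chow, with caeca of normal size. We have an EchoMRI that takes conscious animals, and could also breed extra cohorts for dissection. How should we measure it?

**Best answer:** Repeated anaesthesia is the usual objection to serial imaging, but your mice would be awake.

A subtler issue is whether a whole-animal reading includes something besides fat, since any hidden contributor raises the estimate. Brain alignment scores, for instance, blame software for errors partly made by the human who marks the reference points. With EchoMRI, the enlarged caecum of a germ-free mouse gets inconsistently scored as fat, so comparisons across colonisation states call for blinded depot weights.

That distortion requires an unusual load of gut contents. Both your groups will have ordinary caeca of around half a gram, so scanning is appropriate. Skip the extra cohorts, run the routine calibration, and scan the same mice each month at a consistent time of day.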